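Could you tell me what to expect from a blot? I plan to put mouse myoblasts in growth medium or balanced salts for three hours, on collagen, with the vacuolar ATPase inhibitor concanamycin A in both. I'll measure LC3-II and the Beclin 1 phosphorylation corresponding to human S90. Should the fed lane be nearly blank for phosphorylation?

I wouldn't count on it. Both groups receive a measuring aid that acts on live cells, and such aids can move the state being recorded without any visible harm. Fluorescent markers for the endosomal lipid PI3P, for example, tie up that lipid and scatter the cell's recycling compartment, although cargo release looks normal.

Your aid is concanamycin. In human cancer lines, bafilomycin A1, which blocks the same pump, induces S90 phosphorylation in fed cells at 100 nM for three hours, probably through reactive oxygen species. For your drug and cells this is only a suspicion, but if it holds, the fed band will be strong and starvation will seem weak.

Run fed and starved wells both with and without concanamycin. Normalize phosphorylation to total Beclin 1, and take the starvation response from the drug-free pair. Then compare the two fed lanes: a rise with concanamycin would show that it triggers the signal too.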